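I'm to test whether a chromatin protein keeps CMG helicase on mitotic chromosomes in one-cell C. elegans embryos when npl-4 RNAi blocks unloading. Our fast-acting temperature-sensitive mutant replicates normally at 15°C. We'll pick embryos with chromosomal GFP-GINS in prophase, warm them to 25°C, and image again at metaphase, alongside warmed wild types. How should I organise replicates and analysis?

Patchy RNAi is the obvious worry, but selecting embryos that retain GINS takes care of that.

I would be interpreting a missing signal late in a cycle, which is risky whenever different early states have had time to converge. Mineralized gels implanted under mouse skin can lose their mineral, so a late scan looks as though they never had any. Likewise, depleting a helicase activator can empty mitotic chromosomes just as failed assembly does, possibly because inactive CMG is unstable. Separating those defects takes imaging just after meiosis II, when GINS persists only if assembly has worked.

But that ambiguity needs initiation to be disturbed. My embryos stay cool until prophase, so their helicases have already assembled, fired and finished. Warming cannot affect those steps.

I'll keep the mitotic assay, calculate each embryo's metaphase-to-prophase GINS ratio after background subtraction, and compare genotypes across three independent RNAi preparations.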